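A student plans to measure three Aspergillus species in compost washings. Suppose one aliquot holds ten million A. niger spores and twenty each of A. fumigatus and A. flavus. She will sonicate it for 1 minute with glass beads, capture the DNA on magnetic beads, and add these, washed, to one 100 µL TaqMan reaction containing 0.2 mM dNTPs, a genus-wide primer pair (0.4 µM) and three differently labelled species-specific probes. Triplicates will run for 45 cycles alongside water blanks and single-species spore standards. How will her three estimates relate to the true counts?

Each dye reports cleavage of its own probe, so a species is detected only when its amplicon reaches roughly nanomolar concentration. The probes are separate, but all three targets draw on the same primers, nucleotides and polymerase. The question is whether the scarce targets can reach threshold before the abundant one ends the reaction.

Assuming similar extraction and target copies per spore, A. niger starts 500,000-fold ahead, or about 19 doublings. It will reach plateau within roughly five to ten cycles of crossing threshold, as primers run down and accumulated product reanneals and ties up polymerase. The other two stall with it. Even complete conversion of 0.4 µM primer would give each only about 0.8 pM of product, roughly a thousandfold or more below detection. Severalfold differences in spore breakage or gene copy number cannot close that gap, and running 45 cycles will not restore exponential growth.

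A signal could also appear in a minor channel through spectral bleed or weak probe binding to A. niger product. Good probes and colour compensation should prevent this, but any such signal would rise alongside the A. niger curve and imply a huge count. Either way, the trace would look essentially the same if A. fumigatus and A. flavus were absent. Water blanks and single-species standards would not expose the suppression, since twenty spores alone face no competitor.

The A. niger estimate should therefore be about right, provided the standards cover that load and recovery is comparable, while A. fumigatus and A. flavus will most likely be undetected in all three replicates. Measuring them requires separate reactions with species-specific primers, because splitting the probes while keeping the genus-wide primers leaves the competition intact. The revised assay should be checked with twenty spores of each spiked into washings containing ten million A. niger spores.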